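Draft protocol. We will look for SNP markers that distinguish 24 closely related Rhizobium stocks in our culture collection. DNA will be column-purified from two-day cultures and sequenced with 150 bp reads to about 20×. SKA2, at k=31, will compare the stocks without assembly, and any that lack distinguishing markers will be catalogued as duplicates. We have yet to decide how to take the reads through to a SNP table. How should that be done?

Comments. The open step includes a decision about which observations to believe, and unless you intervene, a preset rule will make it. Rules drawn from the typical true case fail systematically on the less typical ones. Geneticists meet this in heat-sensitive cell lines, where keeping only amino acid changes in essential genes can exclude the real cause, the outright loss of a gene needed only in the heat.

For SKA2, a believable k-mer is one seen at least five times. Your depth gives an average of 16 at best, before quality filtering, so many real k-mers will fall short in one stock or another. Their SNPs would drop out of the table, and distinct stocks could be merged.

Around 20×, the default count of 5 can cost you most true SNPs, whereas a count chosen from the data should retain about 90%. Add these steps.

1. Run `ska cov` at k=31, including the shallowest stocks.
2. Inspect the fitted cutoff and the histogram's trough, which is the more sensitive guide at low depth.
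3. Run `ska build` with that `--min-count`, expecting about 3.
4. Check `ska nk` totals against genome size before declaring duplicates. A shortfall suggests dropout, and an excess suggests errors or contamination.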